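Floating cells pile up for more than two weeks when dog stem cells are induced to make blood. The progenitors among them, however, are most evident on days six to seven and can vanish by day nine. The reason for this early schedule is unknown, but a harvest timed from human protocols misses them.

Comparisons of T cell receptors have a similar deadline. A sensitive receptor raises the activation marker CD69 sooner, but a weaker one reaches the same plateau overnight. The mechanisms need not match for the pattern to hold: useful information exists for a while and then fades.

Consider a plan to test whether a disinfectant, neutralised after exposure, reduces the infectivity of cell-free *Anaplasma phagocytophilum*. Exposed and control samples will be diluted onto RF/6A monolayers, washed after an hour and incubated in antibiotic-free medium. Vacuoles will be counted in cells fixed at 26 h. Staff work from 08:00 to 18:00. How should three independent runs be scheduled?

Any timetable with one long, unobserved incubation assumes that the evidence will last until collection. If it turns over meanwhile, repeated runs simply repeat the error.

Here the perishable evidence is the primary vacuole, which corresponds to the progenitor or the early receptor gap. Vacuoles begin releasing bacteria at about 18 h, disappearing and seeding secondary ones. By 26 h, counts are about fourfold low, so a few surviving bacteria could be missed and the disinfectant overrated.

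The other cases call for earlier sampling. Here that is untested, whereas blocking release with chloramphenicol preserves one round of infection. Build the timetable around that addition:

- At 16:00, inoculate with freshly prepared samples, and wash at 17:00.
- At 08:00 next morning, 16 h after inoculation, add chloramphenicol to 105 µM in every well and leave it on.
- At 16:00, fix in ice-cold methanol for 10 min.

Repeat on three separate occasions, each with a fresh preparation.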